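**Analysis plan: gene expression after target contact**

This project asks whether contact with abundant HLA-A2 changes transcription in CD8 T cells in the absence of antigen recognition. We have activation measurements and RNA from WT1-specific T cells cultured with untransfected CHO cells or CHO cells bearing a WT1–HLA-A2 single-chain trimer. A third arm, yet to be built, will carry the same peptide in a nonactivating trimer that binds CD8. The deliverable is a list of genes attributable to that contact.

The gene list depends chiefly on the third arm being silent, because weak TCR signalling would be misclassified as a contact effect. We will therefore build it with V152E (mature heavy-chain numbering). The conventional K66A change could leave residual stimulation and also reduce ligand density, which tethering does not reliably protect.

Sequencing will proceed only after three conditions are met. Stable mutant and wild-type clones must show similarly high HLA-A2 levels. The mutant must induce no more CD107a, IFN-γ or TNF than untransfected cells over three hours. Finally, V152E in a nonstimulatory trimer must amplify the response to a little coexpressed agonist, demonstrating CD8 function. Prior support covers only two specificities, so failure will prompt a screen of other helix substitutions in the WT1 trimer.

We will then collect all arms together. Mutant versus untransfected will define candidate contact genes, and wild type versus mutant will define recognition-dependent genes. Candidates will be described as arising without detectable activation, since these assays cannot exclude weak TCR binding.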